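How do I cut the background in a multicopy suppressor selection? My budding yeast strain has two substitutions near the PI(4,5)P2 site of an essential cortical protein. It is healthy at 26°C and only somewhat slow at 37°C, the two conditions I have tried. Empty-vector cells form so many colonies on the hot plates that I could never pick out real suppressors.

The usual fix is to turn the incubator up, but that assumes more heat always means less function. Some lipid-pocket alleles fail at 35°C and partly recover at 37°C, perhaps because PI(4,5)P2 rises with temperature. Your tightest condition could lie between those you tried. The precedent is slim, so test it before spending the library. Spot the empty-vector strain and wild type at verified temperatures of 26, 30, 35, and 37°C. Confirm any dip, then run the primary selection where the mutant grows worst, provided that background there is negligible.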